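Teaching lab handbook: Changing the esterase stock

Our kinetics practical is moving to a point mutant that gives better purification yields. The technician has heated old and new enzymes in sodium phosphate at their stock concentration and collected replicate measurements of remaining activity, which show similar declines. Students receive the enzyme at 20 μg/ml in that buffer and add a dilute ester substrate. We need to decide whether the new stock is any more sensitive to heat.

These data arise as heat irreversibly inactivates enzyme in a particular solution. They can mislead about crowded cell interiors, which warrant testing both enzymes with and without Ficoll. Our esterase only encounters dilute buffer, so proceed normally.

1. Convert activities to percentages of unheated activity, so that unequal starting rates cancel.
2. Estimate where each enzyme loses half its activity, because that temperature summarises its tolerance.
3. Accept the mutant if the difference, including its uncertainty, meets our margin, because the test already matches classroom conditions.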